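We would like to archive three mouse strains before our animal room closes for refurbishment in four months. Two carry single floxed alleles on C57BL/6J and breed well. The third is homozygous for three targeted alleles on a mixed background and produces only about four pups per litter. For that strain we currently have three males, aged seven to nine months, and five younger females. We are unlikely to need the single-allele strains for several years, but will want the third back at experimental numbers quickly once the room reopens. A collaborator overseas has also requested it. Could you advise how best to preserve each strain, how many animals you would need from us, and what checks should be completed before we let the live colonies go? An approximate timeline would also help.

I would freeze sperm from the two floxed strains and embryos from the triple homozygote. Sperm is economical for single alleles on C57BL/6J, whereas embryos preserve all three homozygous alleles and the mixed background, saving generations of intercrossing.

For each floxed strain, please send two or three proven males, ideally homozygous and three to six months old. We would aim for 15 to 20 straws per strain. Recovery with wild-type eggs gives heterozygotes, so allow an extra generation then.

For the third strain, set up all three males with the five females now, because the males are ageing and five egg donors are unlikely to be enough. One round of litters should give up to ten daughters. We would want roughly 15 to 20 young females over two or three IVF sessions, plus two or three males, aiming for 200 to 300 two-cell embryos. Superovulation varies with background, so the first session will refine those numbers. Keep sons as replacements, and bank sperm too. If yields are poor, the best fallback is to house breeders elsewhere during the closure, which is also the fastest way back to experiments.

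Use month one for breeding and freezing the floxed sperm, and months two and three for embryo production, testing the first batch immediately. That leaves month four for results and repeats. Before releasing any colony, confirm every donor's genotype, keep tissue, and require a test thaw, with IVF for sperm, that produces live, correctly genotyped pups. Split the stocks between two tanks, preferably at separate sites.

Budget on about a quarter to a third of transferred embryos becoming pups, possibly fewer for this strain. Eight-week-old mice take about eleven weeks from transfer, and another generation adds three months, so book recovery ahead of reopening.

Send your collaborator 40 to 60 embryos in a dry shipper, with the thawing protocol and health report. Start the transfer agreement and import paperwork now.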